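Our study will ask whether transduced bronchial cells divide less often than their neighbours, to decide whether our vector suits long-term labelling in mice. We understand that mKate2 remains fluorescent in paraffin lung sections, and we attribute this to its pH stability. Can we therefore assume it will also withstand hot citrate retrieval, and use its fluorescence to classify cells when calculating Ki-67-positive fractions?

The analysis will not assume this. Survival through formalin and paraffin is established in mouse bronchi, but pH stability is only a possible explanation and cannot guarantee survival through heating.

Texas Red will be reserved for mKate2, which could inflate Alexa Fluor 594 counts, and Alexa Fluor 647 will be tried first for Ki-67. Matched reporter-positive and reporter-negative sections, retrieved without antibodies, will reveal remaining signal and bleed-through and set thresholds. Weak expressers may be missed. We will classify cells by native fluorescence only after these controls show that it withstands our retrieval.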